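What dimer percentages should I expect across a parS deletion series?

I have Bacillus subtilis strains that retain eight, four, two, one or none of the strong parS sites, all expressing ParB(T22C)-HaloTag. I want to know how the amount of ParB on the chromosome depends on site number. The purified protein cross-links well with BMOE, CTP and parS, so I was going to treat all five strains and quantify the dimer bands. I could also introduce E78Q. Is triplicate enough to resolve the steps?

Use ChIP-qPCR on hydrolysis-proficient ParB for this series, because more replicates will not turn dimer percentage into a loading measure. The cross-link captures gates that are closed at that moment. Much of the ParB in partition complexes apparently has an open gate, presumably because hydrolysis outpaces closure. Expect all five lanes to be near background, including the one with eight sites.

E78Q gives a strong dimer, but most of it persists without the strong sites, since closed clamps also accumulate off DNA. The mutation also lowers occupancy at parS and broadens the enriched region, so it changes the thing you want to measure.

Here is what I would do.

1. Grow the strains under matched conditions, fix them with formaldehyde, shear the DNA and save an input sample. Immunoprecipitate with anti-ParB serum, preferably from untagged strains, since tags can reduce enrichment.
2. Amplify each parS position, its flanks and a distant locus. With efficient primers, percent recovery is 100 × f × 2^(Ct of input − Ct of IP), where f is the input amount as a fraction of the material used for the IP. Use the strain lacking the sites as your baseline.
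3. For totals, run ChIP-seq, ideally with a spike-in. Choose windows that cover the observed enriched regions and sum the background-subtracted signal. Peak height confounds amount with spreading. Report the result as relative occupancy.
4. Check the trend by imaging the fraction of fluorescent ParB in foci.

There is no calibration for intermediate site numbers, so do not assume that four sites give half the signal.

If you also care about conformation, cross-link just the eight-site and zero-site strains first, using 0.5 mM BMOE for 15 minutes on ice. Include the C-terminal reporter E279C to show that the chemistry worked, and add the intermediate strains only if the extremes separate.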